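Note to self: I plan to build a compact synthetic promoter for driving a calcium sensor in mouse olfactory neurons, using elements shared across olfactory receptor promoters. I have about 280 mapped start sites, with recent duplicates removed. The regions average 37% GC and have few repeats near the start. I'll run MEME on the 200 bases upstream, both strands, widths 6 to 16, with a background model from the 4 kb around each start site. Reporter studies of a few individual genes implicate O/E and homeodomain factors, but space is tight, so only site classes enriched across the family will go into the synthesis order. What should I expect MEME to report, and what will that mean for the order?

I have 280 windows of 200 bases, with recent duplicates removed and few repeats, so shared ancestry and transposons are unlikely to manufacture a convincing motif. That is enough sequence to find a reasonably specific site carried by a good fraction of promoters. Mapping errors of a few bases hardly matter with windows this wide.

MEME, though, scores how well a set of aligned words stands out from the background model. It responds to length, consistency and compositional surprise, and knows nothing about binding. At 37% GC, those properties favour my two candidates very unequally.

An O/E site is fairly long, roughly palindromic and rich in G and C at its informative positions. It should be rare by chance here, fits my width range and benefits from searching both strands. A homeodomain site has a short core made of A and T, with modest flanking preferences. Chance copies will occur in most windows, so even a real excess of functional sites may barely sharpen an alignment.

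Other things could produce an AT-rich logo. Runs of A or T can outscore a low-order background, and TATA-like elements could merge with homeodomain cores. The local background sensibly corrects for overall composition, but it cannot make a short, common word distinctive. I could therefore see an AT-rich motif that has nothing to do with homeodomain binding, or miss a class that really is enriched. The reporter results make that second possibility worth taking seriously, though they cover too few genes to satisfy my rule.

I expect an O/E-like motif as the clearest recognizable result, alongside some low-complexity tracts, with the homeodomain motif weak, blended or absent. I am fairly confident about O/E and only moderately confident about the homeodomain miss. I will plan on O/E sites, but will not drop homeodomain sites because MEME omits them. Before ordering, I will run one targeted enrichment test of a predefined homeodomain matrix against composition-matched windows from the flanks, and include the class if it shows a clear excess. My expectation is that both classes will end up in the order.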